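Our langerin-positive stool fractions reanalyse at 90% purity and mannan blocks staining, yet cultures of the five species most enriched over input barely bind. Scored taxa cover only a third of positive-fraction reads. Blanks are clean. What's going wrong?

My best bet is that your real binders are in the two thirds of reads you haven't scored. The purity, mannan block and clean blanks suggest a good sort, but your top five are only the best of the remaining third. A rare organism that binds strongly can dominate the positive fraction while being undetectable in the input, so it gets dropped by an input abundance filter or because its ratio has a zero denominator. Requiring species names or presence across donors can also discard it.

Go back to the unfiltered ASV table, rank by abundance in each positive fraction, and find the step where the big ones disappear. Keep anything above about 0.5% of positive reads regardless of input or taxonomy. Rescore ASVs measurable in the input, and list the rest unscored, since a pseudocount would dictate their ratios. Favour those recurring across donors, compare against the negative fraction if you have it, and BLAST the leaders. If they are host or other off-target sequences, remove them and recalculate. Test the remaining leaders in pure culture, even apparent skin or environmental contaminants, because cells can bind specifically wherever they came from. Calling them gut residents would need separate evidence, such as qPCR on the original stool. Also add up the reads from your five species: at 90% purity, organisms making up only a few percent could simply be carryover.

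If those five remain abundant and enriched, the next likeliest cause is that your cultures lack the glycan. Surface polysaccharides vary between strains, so collection strains may not match your donors', and expression also depends on growth conditions. Try exponential and stationary cells, plates and a low-sugar or mucin-containing medium. Run stool alongside in the same calcium-containing buffer, with mannan and EDTA controls, and look for a small bright subset, since medians hide phase variation.

The most direct fallback is to sort positive cells from fresh stool onto prereduced medium, minimising oxygen exposure, then identify colonies and stain them at first passage. Add aerobic plates if the missing reads point to aerobes. If nothing grows, FISH combined with langerin staining can confirm a candidate directly in stool. I'd hold off buying more strains until you've seen what the missing reads are.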